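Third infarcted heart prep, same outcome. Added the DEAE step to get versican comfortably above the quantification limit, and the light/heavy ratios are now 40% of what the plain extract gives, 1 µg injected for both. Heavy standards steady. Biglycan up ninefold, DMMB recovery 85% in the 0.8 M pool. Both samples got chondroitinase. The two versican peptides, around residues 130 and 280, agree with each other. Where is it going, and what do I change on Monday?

It is most likely coming off before your 0.8 M pool. Both peptides lie in G1, which ADAMTS cleavage in infarcts separates from the chondroitin sulfate region (at residue 441 in V1). Free G1 elutes at lower salt, and losing it can outweigh the modest enrichment, while biglycan and DMMB recovery still look fine.

On Monday, assay input, flow-through, wash, early fractions (roughly 0.25 to 0.6 M) and eluate, comparing total amounts per fraction. Blot them for DPEAAE too, where a band near 70 kDa in the input and earlier fractions would confirm cleavage. If G1 is missing there, strip the column with 2 M salt to check for retention.

For total versican G1, drop DEAE and use the plain extract, gaining sensitivity through high-pH peptide fractionation or longer, scheduled acquisition. Keep DEAE for the chain-bearing forms, testing GAG-beta and G3 peptides. Report domains separately, since G3 can come from intact versican or C-terminal fragments.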